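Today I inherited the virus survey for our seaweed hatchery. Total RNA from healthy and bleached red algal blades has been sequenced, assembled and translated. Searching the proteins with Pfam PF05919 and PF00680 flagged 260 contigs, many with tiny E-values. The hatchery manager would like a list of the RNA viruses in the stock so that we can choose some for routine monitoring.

I cannot call these viruses yet. The alignments behind both profiles have included reverse transcriptase (RT) relatives, so transcribed group II introns from algal organelles or bacteria could match very well. Tightening the E-value would not reliably remove them. I will make a tree of each source alignment, recognize the viral RNA polymerase (RdRp) and RT groups by their characterized members, and, if both appear, train a profile on each. Only proteins earning more bits against RdRp than against RT will proceed to validation. Close calls will stay unresolved.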